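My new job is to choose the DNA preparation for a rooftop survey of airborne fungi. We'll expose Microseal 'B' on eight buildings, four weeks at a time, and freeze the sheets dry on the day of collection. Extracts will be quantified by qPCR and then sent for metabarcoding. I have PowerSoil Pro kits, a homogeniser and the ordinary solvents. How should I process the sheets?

Growth during storage is what everyone will ask about, but prompt freezing deals with that.

I'm more interested in the fact that the material I want is attached to material I don't. My instinct is to separate them. But every separation is a bet that the target ends up, still measurable, in the part I keep. Here I'd be keeping a dried wash and throwing away a month's film. If the bet failed, I'd blame sparse city air and have nothing to sequence.

And an acetone or ethanol wash really can cost the whole qPCR signal. I can't say whether spores stay behind, residue goes astray or glue spoils the purification. Beating the film itself should give me about what pipetted spores would, since this particular adhesive doesn't break up.

So I'll cut several 3 × 1 cm pieces per sheet, in case deposition is patchy. Each gets curled until just its edges meet, then goes into its own bead tube with 800 µL of lysis buffer. I'll run two sets of three 45-second bursts at 4.5 m/s, with 15-second rests and ice after each set, then complete the kit and elute in 36 µL.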